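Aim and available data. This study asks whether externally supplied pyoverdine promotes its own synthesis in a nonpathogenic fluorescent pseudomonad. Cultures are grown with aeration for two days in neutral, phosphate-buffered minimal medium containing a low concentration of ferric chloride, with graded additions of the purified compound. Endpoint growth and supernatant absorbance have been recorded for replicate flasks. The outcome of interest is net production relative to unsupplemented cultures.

Such readings arise from two opposing effects, because supplied pyoverdine can both induce synthesis and suppress it by delivering iron. Ferric chloride controls are already producing, so induction may register as a decrease. The primary comparison will therefore use new cultures given pyoverdine, followed by fresh 2 µM ferrous sulfate, which can sustain repression for two days without a chelator. As support comes from a single strain, we will first verify growth with negligible synthesis in ferrous controls. We will subtract each dose from the final concentration and analyze the two salts separately.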